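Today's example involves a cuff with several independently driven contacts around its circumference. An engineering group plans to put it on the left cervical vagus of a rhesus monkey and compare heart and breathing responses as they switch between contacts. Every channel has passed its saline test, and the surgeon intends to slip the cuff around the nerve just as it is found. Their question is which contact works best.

Those responses reflect everything inside the cuff, and in rhesus monkeys that can include an adjacent or fused sympathetic trunk. Switching contacts won't remove it. So dissect it clear beforehand, opening shared epineurium if you must and leaving fascicles unharmed. Then stimulate for thirty seconds at a time, using propofol and letting the animal breathe for itself. You want breathing reliably slowed by over twenty percent, with the heartbeat scarcely altered. If the heart speeds up instead, suspect the trunk. The evidence there is slim, so look, refit the cuff and try again.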